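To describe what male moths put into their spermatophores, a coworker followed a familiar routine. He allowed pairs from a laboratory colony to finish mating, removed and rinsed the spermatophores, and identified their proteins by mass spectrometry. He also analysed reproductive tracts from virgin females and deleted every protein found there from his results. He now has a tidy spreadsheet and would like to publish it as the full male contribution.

Data like these come from a structure that the male assembles inside the female, in contact with her tissues and fluids. The extract therefore contains his proteins plus an unknown amount of hers. Subtraction does not sort them reliably. It deletes real male proteins that females also make, and it can retain female proteins released only upon mating.

It is natural to assume that a whole spermatophore can be had only from a finished mating. In *Spodoptera exigua*, however, a male whose partner is taken away after five minutes completes it externally. I recommend repeating the collection on that basis.

1. Run a few pilot pairs through steps 2 to 4, since completion time and success rate are not established. In any other species, this also tests whether males continue at all. If they do not, dissect immediately after natural mating and acknowledge the mixed origin.
2. Put virgin adults together in the dark period and note when each pair couples.
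3. Five minutes later, separate them gently enough to spare the male's genitalia, and take the female away.
4. House the living male in a clean container and watch until the spermatophore stops growing.
5. Collect it with clean forceps. Judge its bulb, neck and filling against specimens dissected right after normal matings, and reject anything damaged or unfinished.
6. Snap-freeze after a brief, uniform delay, and extract with protease inhibitors.
7. Permit semi-tryptic matches in the database search. Cleavage takes place even without the female, which indicates that the male supplies a protease. Virgin male accessory glands provide the reference for proteins before transfer.
8. Compare the results with natural spermatophores and virgin tracts of both sexes, flagging overlaps instead of deleting them.

That last comparison matters because the protein evidence for this approach is limited to immunoblots of a single protein. Short coupling might leave female traces, and external spermatophores may differ from natural ones in other ways. His existing samples will be useful for checking both.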